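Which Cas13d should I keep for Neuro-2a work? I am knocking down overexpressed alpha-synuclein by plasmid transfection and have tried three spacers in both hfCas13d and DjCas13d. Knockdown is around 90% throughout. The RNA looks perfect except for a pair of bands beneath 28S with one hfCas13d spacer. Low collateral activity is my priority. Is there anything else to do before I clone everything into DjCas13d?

Yes, because that gel may be pointing you to the wrong enzyme. Cutting 28S seems to be a habit of CasRx and its derivatives, including hfCas13d. DjCas13d can spare it and still shift hundreds of transcripts. Give the bands no vote, even as a tiebreaker. A western for loss of Cas13 itself is also unreliable.

Express both enzymes from one backbone with untargeted mCherry. Keep spacers matched, use each ortholog's direct repeat, and transfect three or four wells per targeting or non-targeting guide. Measure knockdown and fluorescence at 48 hours, holding exposure constant. For each enzyme, calculate:

Retention = (targeting signal − background) / (non-targeting signal − background).

At comparable knockdown, keep the enzyme nearest one, and use the enzyme-by-guide term of a two-way ANOVA to see whether the difference exceeds noise. Blot a shared tag in the non-targeting wells too. Unless the loser is the less abundant protein, reduce its plasmid with filler DNA and repeat.

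I would expect hfCas13d to win, though the evidence covers few cells and targets. Resolve a tie by RNA-seq.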